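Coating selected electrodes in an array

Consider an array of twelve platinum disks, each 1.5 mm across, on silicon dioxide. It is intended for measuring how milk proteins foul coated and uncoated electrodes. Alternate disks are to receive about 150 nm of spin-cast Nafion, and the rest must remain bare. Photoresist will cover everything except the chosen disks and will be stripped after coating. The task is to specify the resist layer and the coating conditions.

The default resist for this job is AZ 4620 at about 15–20 µm. Judging by dry film thickness alone would suggest 1–2 µm, as it does for evaporated metal. Spin-cast Nafion, however, patterns and lifts off more readily with very thick resist, an observation from practice that has yet to be rigorously established.

After developing the openings, apply Nafion diluted to 0.83% with 2-propanol. Workable initial conditions are 750–1000 rpm for 3–10 seconds, followed by 20 minutes at 120 °C, which yield about 60–420 nm. Verify that the resist survives coating. After liftoff, confirm the film thickness and check that each chosen disk carries a complete, adherent pad surrounded by clean gaps.

Where thick resist would require substantial development or give up needed resolution, first coat test pieces bearing about 2, 7 and 15–20 µm of resist, preferably from one family, with the same Nafion recipe. Inspect the coated resist, lift off, and count torn, missing and bridged pads. Adopt a thinner layer if it performs equally well. Where thick resist is easy to add, use it from the outset.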